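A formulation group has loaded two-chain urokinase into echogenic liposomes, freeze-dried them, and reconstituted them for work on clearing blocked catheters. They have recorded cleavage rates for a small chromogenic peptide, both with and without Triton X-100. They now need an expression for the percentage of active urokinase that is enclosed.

Small peptides can reach enzyme inside such liposomes, while proteins cannot. The intact rate is then A = outside + inside, so subtracting it from the lysed rate cancels the quantity sought.

Excess PAI-1, a protein inhibitor, removes the outside term, leaving B = inside. Therefore, **percent enclosed = 100 × B/A**. What resembles failed inhibition is the measurement, provided that Triton followed by PAI-1 nearly abolishes it.

The evidence comes from tPA and varies between labs, so check for urokinase: if lysis raises activity beyond Triton's effect on free enzyme, B/A may read low.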